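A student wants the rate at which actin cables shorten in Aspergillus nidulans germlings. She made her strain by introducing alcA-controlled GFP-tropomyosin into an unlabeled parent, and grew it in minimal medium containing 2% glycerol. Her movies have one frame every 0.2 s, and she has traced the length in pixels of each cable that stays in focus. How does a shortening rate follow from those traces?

A cable spanning n pixels of size p has length np. If it shortens from n₁ to n₂ pixels across k frame intervals, its rate is therefore p(n₁ − n₂)/(k × 0.2 s).

This represents native behavior provided that the label leaves turnover alone. With alcA-driven Lifeact, glycerol breaks that assumption by supplying enough probe to stabilize cables, and 2% threonine plus 0.01% glucose is needed to reduce expression. Her strain carries only tagged tropomyosin, which glycerol supplies at about the native level. She can apply the formula directly to her existing traces.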